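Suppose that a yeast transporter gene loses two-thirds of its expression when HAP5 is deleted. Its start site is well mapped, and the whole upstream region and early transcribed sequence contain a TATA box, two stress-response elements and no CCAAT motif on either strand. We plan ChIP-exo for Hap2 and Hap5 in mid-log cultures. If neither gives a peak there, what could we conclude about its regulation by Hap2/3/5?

Two versions of one assay can fail together, so matching negatives call for some thought. Both of these require crosslinking and antibody capture, and ChIP overlooks roughly a third of this complex's occupied sites. That is how a responsive gene with a motif near its start can be wrongly labelled indirect.

For that error to arise, however, there must be a binding site to overlook. Hap2/3/5 recognises CCAAT, and this promoter has none, even just downstream of the start. That evidence comes from the sequence, which no failure of immunoprecipitation can affect.

The ordinary reading therefore holds. With neither a motif nor a peak, the gene should be reported as a likely indirect target, and no further binding assay is needed to support that wording.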